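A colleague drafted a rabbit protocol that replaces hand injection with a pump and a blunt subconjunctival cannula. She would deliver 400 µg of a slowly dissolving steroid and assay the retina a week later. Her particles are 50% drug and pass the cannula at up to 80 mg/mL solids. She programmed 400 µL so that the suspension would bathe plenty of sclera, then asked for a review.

A low retinal level from this protocol could be blamed on the steroid when dilution was responsible. At the same dose, a compact depot can deliver several times more. A broad bleb covers more sclera, but it may also lose more drug to conjunctival blood vessels and lymphatics, whether a pump or a hand makes it.

She should reset the pump using minimum volume = dose/(loading fraction × maximum injectable solids concentration). That gives 0.4 mg/(0.5 × 80 mg/mL), or 10 µL. Because crystals can settle in tubing, she should assay shots collected at the cannula tip to confirm reproducible delivery. She should then inject posteriorly and record reflux.

The evidence is thin and the mechanism untested, so 400 µL is worth keeping as a comparator, with identical drug and excipient masses and only saline added. The assay must be sensitive enough for that arm, provisionally 3- to 20-fold lower. Early and late assays of the injection site would help distinguish an immediate shortfall, suggesting leakage or underdosing, from faster clearance.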